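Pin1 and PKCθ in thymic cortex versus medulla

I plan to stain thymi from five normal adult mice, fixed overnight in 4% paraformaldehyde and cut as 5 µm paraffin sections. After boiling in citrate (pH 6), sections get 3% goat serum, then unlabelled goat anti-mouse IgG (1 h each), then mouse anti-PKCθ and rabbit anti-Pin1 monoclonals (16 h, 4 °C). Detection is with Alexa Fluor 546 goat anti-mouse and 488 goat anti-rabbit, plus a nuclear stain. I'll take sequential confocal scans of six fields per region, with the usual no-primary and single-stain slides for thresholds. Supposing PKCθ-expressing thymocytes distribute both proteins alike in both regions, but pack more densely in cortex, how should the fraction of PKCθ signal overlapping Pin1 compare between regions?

The fraction should be about the same in both regions. It is normalised to total PKCθ signal, so adding similar cells raises the numerator and denominator together.

Crowding could inflate cortical overlap if Pin1 from neighbouring cells contributed much more to PKCθ-positive pixels there. However, a high-aperture confocal objective samples a slice roughly 1 µm thick, while thymocytes are roughly 6 µm across, so cells are rarely superimposed. Blurring is largely confined to touching edges, and medullary thymocytes also touch Pin1-expressing neighbours. Overlap will therefore mainly reflect the distribution within each cell. With identical acquisition settings and thresholds, expect more PKCθ signal per cortical field but a similar overlapping fraction.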